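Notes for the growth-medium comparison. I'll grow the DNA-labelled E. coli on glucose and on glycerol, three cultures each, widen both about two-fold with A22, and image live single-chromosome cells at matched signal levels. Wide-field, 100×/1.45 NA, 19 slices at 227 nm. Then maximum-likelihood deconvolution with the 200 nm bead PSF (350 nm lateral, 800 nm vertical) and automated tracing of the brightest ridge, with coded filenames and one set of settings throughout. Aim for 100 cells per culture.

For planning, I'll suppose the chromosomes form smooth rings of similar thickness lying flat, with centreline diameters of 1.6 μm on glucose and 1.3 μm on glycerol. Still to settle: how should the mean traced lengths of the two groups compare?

A smooth, flat ring has a centreline length of π times its diameter, giving 5.03 μm on glucose and 4.08 μm on glycerol, a ratio of 1.23.

The main concern is that blur pulls the brightest ridge inward, affecting the smaller ring more. This becomes serious when the radius approaches the blur width and the central hole fills in. Taking 350 nm as the full width at half maximum gives a Gaussian standard deviation of about 150 nm, well below the radii of 800 and 650 nm. The inward shift is roughly the variance divided by twice the radius, or 14 and 17 nm. Even before deconvolution, that shortens the traces by only about 2 to 3% and moves the ratio to 1.24. Finite ring thickness adds a little shortening to both groups, while the poorer vertical resolution matters little for rings lying flat.

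Deconvolution could also sharpen noise into wiggles that lengthen a trace. To erase the difference, however, it would have to add over 20% to the glycerol traces alone, which is implausible with similar thickness, matched signal and identical settings.

The glucose group should therefore have the longer mean trace, about 5.0 μm against 4.0 to 4.1 μm on glycerol. That is a difference of roughly 0.9 to 1.0 μm, or about 23%, closely reflecting the true geometry.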